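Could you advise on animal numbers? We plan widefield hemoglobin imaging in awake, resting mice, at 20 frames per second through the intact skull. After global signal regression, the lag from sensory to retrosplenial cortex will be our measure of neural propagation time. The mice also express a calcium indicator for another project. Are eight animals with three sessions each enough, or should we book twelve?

Before counting mice, look at the endpoint. It times one process by watching a slower one that follows it. If the follower has a different delay at each site, simultaneous events appear in sequence. Because that error repeats in every session, replication tightens the confidence interval around it without shrinking it.

Your follower is the local blood supply. If retrosplenial vessels respond more slowly, you will overestimate propagation time, or find propagation where there is none. Twelve mice would just make that more convincing.

The warning comes from human resting BOLD, where cortical lags probably represent differences in hemodynamic response timing more than a signal carried along in the blood. Driving a region all at once can recreate much of the pattern. It also shows up inside separate networks, so global regression is unlikely to remove it. Not every lab finds this, and neither its size nor its direction can be assumed in mice.

Run a pilot first, recording calcium alongside hemoglobin and correcting the fluorescence for hemoglobin absorption. Measure the calcium-to-hemoglobin delay in each region. If local responses explain your lag, it should roughly equal the difference between those delays, with little lag in the calcium itself. Subtract that difference from the hemoglobin lag, or use the calcium lag directly, and calculate your sample size from the between-animal variation in that corrected endpoint.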